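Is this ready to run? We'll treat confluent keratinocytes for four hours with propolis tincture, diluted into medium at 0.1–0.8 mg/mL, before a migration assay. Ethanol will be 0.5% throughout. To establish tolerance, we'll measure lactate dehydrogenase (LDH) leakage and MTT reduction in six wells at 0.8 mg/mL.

**Best answer:** You're checking a resinous material only at its highest loading, where poorly soluble substances sometimes lose activity. A greasy antibiotic peptide can inhibit bacteria on agar at a small dose and leave no clear zone at a large one, though nobody knows why. If propolis behaves similarly, you could approve damaging lower doses and misread injury as slowed migration.

On intestinal cells, an ethanolic plant extract can look harmless where it precipitates yet cause leakage at four- to eightfold lower doses, with MTT still healthy. That is only a suspicion for your system, so first measure four-hour LDH in twofold steps from 0.0125 to 0.8 mg/mL, against vehicle and full lysis. Check whether spinning cell-free mixtures removes absorbance, and use only doses below the first exceeding 10% release.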